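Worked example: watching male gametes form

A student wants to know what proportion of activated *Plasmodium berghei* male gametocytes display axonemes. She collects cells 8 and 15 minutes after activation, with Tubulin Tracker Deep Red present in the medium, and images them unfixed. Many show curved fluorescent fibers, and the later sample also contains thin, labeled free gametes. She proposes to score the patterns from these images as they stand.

Before scoring an unfixed stain, ask whether the probe reaches the stage being examined. With this dye, the concern arises in ookinetes. About 24 hours after activation, intact cells label poorly even though they contain a full microtubule array. Those samples call for a 2-minute exposure to 250 µg/mL lysophosphatidylcholine and a wash before staining, which reveals the array in a subset of cells.

The student's samples were taken within minutes of activation. Activating males and male gametes take up the dye directly, so her plan is sound and permeabilization is unnecessary.

She should select single, focused cells, identify the male gametocytes by consistent criteria, and classify their tubulin patterns. For each sample, she divides the number showing axonemes by the total number of males scored. Free gametes are tallied separately, since one gametocyte can release several.

Experience with the dye varies among laboratories, so she should make the routine check that the fibers are clear in her own wild-type cells and absent from an unstained control. She can then report the proportions as planned.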